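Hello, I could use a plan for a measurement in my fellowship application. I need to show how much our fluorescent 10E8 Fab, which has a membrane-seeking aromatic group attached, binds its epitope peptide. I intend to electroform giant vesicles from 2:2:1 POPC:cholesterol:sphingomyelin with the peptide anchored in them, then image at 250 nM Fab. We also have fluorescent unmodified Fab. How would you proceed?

Most people would simply measure the rings, but your conjugate binds these vesicles without its epitope, inflating the answer. Start with both Fabs on peptide-free vesicles. If the conjugate's membrane-to-background ratio exceeds about 1, titrate in 1–5 mol% of the polymer-lipid DSPE-PEG2000. Expect around 3 mol% to bring that binding to background while recognition remains visible. Whether cells also attract the conjugate at 250 nM is unsettled, so compare both Fabs on unwashed antigen-negative cells at that dose before writing "artifact." Quantify recognition at the lowest coating that reaches background.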